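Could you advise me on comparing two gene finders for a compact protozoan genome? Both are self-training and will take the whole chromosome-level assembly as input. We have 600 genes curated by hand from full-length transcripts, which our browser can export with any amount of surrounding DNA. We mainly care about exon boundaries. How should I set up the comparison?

People often fear that the reference genes echo one program's predictions, but yours come from transcripts. What catches my eye is that unlike programs might share one preparation setting, which would favour whichever works best near it. Soil bacteria ranked for iron-binding compounds on one carbon source get misjudged in that way. Among finders trained on exported genes, the setting is flank length. It can matter as much as gene number and needs separate tuning, since long flanks can cost SNAP up to ten exon points while sparing GlimmerHMM.

That requires a training export, however, and your programs teach themselves from the assembly. So run each in the ordinary way, and take just the coordinates of your curated genes. Score between each gene's start and stop codons, count an exon as correct when both boundaries match, and compare sensitivity and specificity.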